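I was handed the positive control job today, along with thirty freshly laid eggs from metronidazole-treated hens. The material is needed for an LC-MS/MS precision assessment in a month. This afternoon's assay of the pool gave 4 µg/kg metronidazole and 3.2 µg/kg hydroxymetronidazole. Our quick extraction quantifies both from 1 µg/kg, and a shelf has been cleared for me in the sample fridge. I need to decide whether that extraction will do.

Today's numbers look comfortable, but I need the concentrations on the day we inject, and these residues do not keep at 4 °C. For a month on that shelf, I estimate 4 × 0.40 = 1.6 µg/kg of parent and 3.2 × 0.25 = 0.8 µg/kg of metabolite. One would be close to our limit and the other beneath it. Adding deuterated standards at extraction would not compensate for analyte already gone.

Using the fridge would therefore commit me to solid-phase extraction with concentration, and a validated matrix curve from perhaps 0.25 to 5 µg/kg. That is a lot of avoidable work when both compounds survive a month at −20 °C.

So I will portion the pool into single-use tubes and freeze them before I leave. Doing it next week would only preserve a depleted pool. I can then keep the quick extraction and calibrate in blank egg from 1 to 10 µg/kg.

The stability evidence is slim, so in two weeks I will run three tubes against fresh standards and divide their mean by today's value. That leaves time to change course. I will record storage time and temperature beside every result.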